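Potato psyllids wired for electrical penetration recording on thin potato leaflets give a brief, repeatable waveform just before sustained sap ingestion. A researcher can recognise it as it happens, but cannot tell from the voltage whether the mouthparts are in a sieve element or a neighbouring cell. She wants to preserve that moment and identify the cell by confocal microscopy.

Hang the psyllid beneath the leaflet and pour liquid nitrogen on the face above it. This follows from the origin of the signal. Current passes through the stylets, so their tips mark the cell being recorded, provided that they stay put. A jet striking the body tends to rip insect and stylets away together. Placing the blade in between diverts the jet while allowing the tissue to freeze.

1. Strap the attached leaflet to a rotating holder with an access hole. Fix the gold tether to a contact on that holder so that everything turns together.
2. Let the psyllid grip the upturned underside, then invert gently, leaving room to pour. Verify that any ongoing waveform persists.
3. If suitable equipment is available, freeze the nitrogen under vacuum for several minutes and use it within about 15 seconds of release. This should lessen insulating boiling, although ordinary nitrogen is worth testing.
4. When the waveform appears, pour from above with the recorder running. Immediately heap on powdered dry ice.
5. Cut the leaflet off into 95% ethanol at −78.5 °C. Allow at least two days there and at least one at −20 °C, then warm it slowly in a foam box.
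6. Inspect the underside in ethanol under a stereomicroscope with transmitted light. Include leaflets without insects, since frozen bodies can snap off and leave stylets behind.
7. Dissect from the top to the phloem, removing xylem, before excising about 50 mm² for staining and imaging.
8. Require an uninterrupted waveform up to freezing and visible tips. Record unidentifiable cells as uncertain.

With aphids, only one freeze in two or three retains stylets, so ten specimens would need at least twenty to thirty attempts, plus spares. The approach rests on experience with small aphids on thin melon leaves, and its advantage is unmeasured. Check retention and preservation with psyllids first, especially at thick veins, which may freeze too slowly.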